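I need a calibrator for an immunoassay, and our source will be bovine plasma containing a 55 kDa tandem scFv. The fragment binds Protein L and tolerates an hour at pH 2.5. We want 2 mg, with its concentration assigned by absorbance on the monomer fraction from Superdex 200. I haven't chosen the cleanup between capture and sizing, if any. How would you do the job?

Acid damage during elution is the usual worry, but your fragment's tolerance covers that. I would look at assigning a value to everything in one size window. Such a window collects any molecule that migrates alike, so the intended one gets too much credit. When the protein LC3B is attached to lipid in a test tube, a soluble intermediate can run in the product's gel band and exaggerate the yield until the membranes are spun down separately.

Here the extra material would come from plasma. Your calibrator would contain less fragment than its label claims, and every unknown read against it would come out too high.

Protein L is described as ignoring bovine immunoglobulin, but its eluates can carry IgG, albumin bound to product, and a kappa species near 50 kDa that elutes with the monomer.

Precipitate with 50% saturated ammonium sulfate, redissolve in PBS and capture. Neutralize the eluate, exchange it into PBS at pH 7.2, and use Protein G as your cleanup. The missing Fc is what makes this work: IgG stays behind and you collect the flow-through. Measure IgG removal by ELISA and check product recovery.

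Then size it, leaving out the dimer shoulder. Don't assume the kappa has gone. Silver-stain 500 ng per fraction, and assign a concentration only to fractions with negligible 50 kDa material that shifts to 25 kDa on reduction.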